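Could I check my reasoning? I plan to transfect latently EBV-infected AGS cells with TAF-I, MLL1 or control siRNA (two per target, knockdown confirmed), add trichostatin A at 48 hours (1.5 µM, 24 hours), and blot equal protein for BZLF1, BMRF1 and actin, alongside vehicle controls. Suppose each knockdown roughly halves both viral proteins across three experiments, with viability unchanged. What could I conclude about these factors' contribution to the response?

Let's ask what else each step does to these cells. Transfection lipid and duplex RNA can stress them, and the drug's solvent can nudge lytic expression, but control siRNA and vehicle share those exposures. Two sequences per target make a common off-target effect unlikely.

Trichostatin A also arrests growth and can kill cells, so we could lose reactivating cells when we aspirate and wash. To halve the signal, though, that loss would have to be large and selective for the knockdowns. Unchanged viability argues against it, provided we counted floating cells too.

Could knockdown instead deplete the viral episomes? We would need to lose something like half within three days, with both targets. That is unlikely in so few divisions, and EBV DNA qPCR before induction would check it.

So we can conclude that TAF-I and MLL1 each contribute to full trichostatin-induced expression of BZLF1 and BMRF1 in these cells. Because BZLF1 drives BMRF1, both decreases could reflect one upstream effect. Knockdown is partial, so we cannot say that either factor supplies half the response, or that the remainder is independent of it. Direct action at viral promoters, a shared pathway and effects on virion production would need separate experiments.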